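Anatomists inject tracer below the developing mouse cortex to identify the neurons that send axons there. Small injections leave the earliest-born group unmarked. If all unmarked cells are assumed to project within the forebrain, the descending class loses its oldest members, and the apparent order of birth can reverse.

Cardiac researchers use a fluorescent reporter to collect fibroblasts activated by injury. In the first days it misses most of them, probably because fluorescence develops after the activation protein appears. The "resting" fraction thus contains activated cells. Each method is assumed to be exhaustive, and each shortchanges the population that it targets.

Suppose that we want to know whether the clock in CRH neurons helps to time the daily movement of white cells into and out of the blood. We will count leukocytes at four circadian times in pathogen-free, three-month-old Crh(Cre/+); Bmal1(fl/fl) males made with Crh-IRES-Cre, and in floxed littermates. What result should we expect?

Here the supposedly exhaustive tool is Cre, and the overlooked cells are neurons that retain BMAL1. They would do more than distort a count, since they could keep driving the hormone rhythm on which leukocyte traffic partly depends. The groups may therefore look alike even if this clock matters. Nor can the escapers be reclassified afterwards, so the deletion itself must improve.

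A single copy of Crh-IRES-Cre can leave both paraventricular BMAL1 and the corticosterone rhythm in place, probably because too few cells recombine fully. Laboratories report differing outcomes, which makes a local check essential. Intercross the carriers, and co-stain CRH and BMAL1 in one-copy and two-copy offspring, 24 hours after intraventricular colchicine. If the protein disappears only with two copies, count leukocytes in a separate set of Crh(Cre/Cre); Bmal1(fl/fl) mice. Include Crh(Cre/Cre); Bmal1(+/+) controls, whose rhythms must be normal before any change is attributed to losing BMAL1.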